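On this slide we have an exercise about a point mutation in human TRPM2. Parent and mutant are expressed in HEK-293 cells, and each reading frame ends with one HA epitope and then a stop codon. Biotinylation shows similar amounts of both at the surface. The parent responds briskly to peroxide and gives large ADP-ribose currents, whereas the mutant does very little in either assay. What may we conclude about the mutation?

Whenever human TRPM2 sits at the surface and hardly responds, ask what is attached to its tail. Three HA copies at the C-terminus can produce that picture by themselves, probably by disturbing the NUDT9H domain that the channel needs for gating. If we had that construct, we would cut it back to one copy and a stop before interpreting anything.

But look at how these reading frames end. They already have just one copy, and the parent, carrying the identical tag, works well. So we take the ordinary reading: the mutation impairs the function of channels that have reached the membrane.

Now put a number on it. For each cell, divide peak current by capacitance. Compare parent and mutant at the same ADP-ribose and free calcium concentrations, across independent transfections, with mock cells to define background. Show the surface blot beside those values, because it argues against a delivery problem. Whole-cell currents will not tell you whether the mutant opens less often or conducts less when open. For that, you would record single channels.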